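To judge the maturity of red blood cell precursors, researchers track two surface markers that fade during development. In cells short of heme, both can fade while the cells still look young, possibly because excess iron shifts them together. Two readings open to one disturbance may amount to a single piece of evidence.

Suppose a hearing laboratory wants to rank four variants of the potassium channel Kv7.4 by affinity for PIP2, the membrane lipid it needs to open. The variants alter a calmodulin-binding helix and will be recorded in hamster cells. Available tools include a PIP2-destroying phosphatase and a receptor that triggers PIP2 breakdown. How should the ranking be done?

It is tempting to let one tool confirm the other, but both ask how well current survives lipid removal. Anything that delays the response could shift both, as iron may shift both markers, and make a variant seem to bind tightly.

Certain mutants of related Kv7 channels resist both treatments yet apparently need more PIP2, possibly because they exchange it slowly. For Kv7.4, such a reversed ranking is a suspicion worth testing.

Record each variant and wild type with and without PIP5K, an enzyme that makes PIP2, keeping channel DNA constant. Measure current density, meaning current adjusted for cell size, at a fully activating voltage, and check surface expression. A small current that PIP5K lifts to the level of similarly treated wild type points to lower apparent affinity. Take the direction from that, and report decay and recovery speeds separately.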